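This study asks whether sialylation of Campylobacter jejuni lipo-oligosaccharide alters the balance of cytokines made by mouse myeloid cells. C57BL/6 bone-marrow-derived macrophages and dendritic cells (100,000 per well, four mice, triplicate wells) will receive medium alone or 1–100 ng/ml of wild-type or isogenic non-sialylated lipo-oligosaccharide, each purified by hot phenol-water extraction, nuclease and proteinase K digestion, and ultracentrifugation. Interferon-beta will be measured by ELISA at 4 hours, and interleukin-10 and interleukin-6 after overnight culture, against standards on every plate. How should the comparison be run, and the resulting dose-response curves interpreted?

The main question for attribution is whether anything besides lipo-oligosaccharide (LOS) is stimulating the cells. Lipoproteins can survive phenol-water extraction and induce interleukin-10 through TLR2. However, your digestions and ultracentrifugation should remove most protein and nucleic acid. Even 0.1–1% residual lipopeptide would give only about 0.01–0.1 ng/ml at a 10 ng/ml dose, alongside a potent TLR4 agonist. To create a false sialylation effect, it would also have to differ substantially between identically purified isogenic preparations. That is unlikely to dominate, although a difference in interleukin-10 alone, appearing only at 100 ng/ml, would justify a check with TLR4-deficient cells.

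Dosing by mass introduces a small bias because sialylated LOS is heavier. One or two sialic acids add roughly 7–15% to a molecule of about 4 kDa, which cannot explain a severalfold shift in potency.

Run the comparison as planned, with the two preparations purified in parallel, quantified the same way and dispersed thoroughly before dilution. Use half-log steps from 1 to 100 ng/ml, with both forms on the same plate for each mouse. Four hours suits early interferon-beta, and overnight culture suits the other two cytokines. Analyse macrophages and dendritic cells separately, pairing the comparisons within each of the four mice.

Read reproducible differences between the curves as effects of the sialylated structure. A similar leftward shift for all three cytokines means greater overall potency. A change in balance means that interleukin-10 or interferon-beta differs at doses giving matched interleukin-6 output, so plot each against interleukin-6, since ratios at a single dose can change simply because one response saturates first. Interferon-beta can promote interleukin-10, so those two may move together. Overlapping curves on their rising portions indicate no detectable effect, whereas overlap only at the plateau calls for lower doses.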